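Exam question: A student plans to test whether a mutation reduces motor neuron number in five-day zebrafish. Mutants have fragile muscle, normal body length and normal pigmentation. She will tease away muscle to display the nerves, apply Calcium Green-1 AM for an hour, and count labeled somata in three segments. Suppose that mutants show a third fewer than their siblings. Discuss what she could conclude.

Model answer: The count requires each cell to take up a marker, and the preparation disturbs the likely path of uptake. In any such assay, a disconnected cell looks like an absent one. If one group is more easily damaged, handling can create a difference between groups.

The path here is probably the peripheral motor axon. Teasing fragile muscle might break more axons, making mutants seem to lack neurons that they possess. Accidental exposure of the cord could also add interneurons. She could conclude only that fewer cells were labeled.

Displaying the nerves is unnecessary. She should anesthetize the larvae, remove just the skin bilaterally, and soak the intact muscle in 50 µg/mL dye for the entire hour, protected from light. In normal larvae this should mark about five-sixths of local motor neurons and few other cells, a tentative estimate from a stand-in dye. Because mutant axons may load differently even when undisturbed, she should confirm any remaining deficit by counting genetically labeled motor neurons in both groups.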